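When two methods give the same RNA count, a hasty reader concludes that the count is natural. But fluorescent beacons loaded into living cells can raise the level of their target RNA, probably by stabilising it. A second method applied to those cells just counts the same enlarged pool.

Similarly, the actin reporter Lifeact-GFP can partly repair the shape of a fission yeast mutant, probably by changing actin dynamics. Untreated cells then start out partly rescued, which may hide a supplement's benefit.

Both reference measurements have already been influenced by the probe.

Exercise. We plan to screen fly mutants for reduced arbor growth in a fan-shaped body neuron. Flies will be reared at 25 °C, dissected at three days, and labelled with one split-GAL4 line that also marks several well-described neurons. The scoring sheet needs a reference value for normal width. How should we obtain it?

Solution. Controls and mutants will all carry the marker while alive, and a marker that affects its target moves the reference along with everything else. The driver stands where the beacon and Lifeact stood, though the resemblance is one of pattern only. If it reduces width, our "normal" value will be too low, and a growth defect might be harder to detect.

A split-GAL4 line can apparently truncate arbors, so many bright control cells aren't enough. The evidence comes from one affected line, and the cause is unproven. Restaining these flies would only remeasure the same arbors, as with the RNA.

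First compare the well-described neurons with the same types in other lines, looking for shortening across several. Then image the target using a driver that shares neither hemidriver, holding reporter and protocol constant. Identify it by soma and tract, and measure its width relative to its layer. If the lines agree, adopt that value. If the independent line shows a full arbor, take that as normal.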